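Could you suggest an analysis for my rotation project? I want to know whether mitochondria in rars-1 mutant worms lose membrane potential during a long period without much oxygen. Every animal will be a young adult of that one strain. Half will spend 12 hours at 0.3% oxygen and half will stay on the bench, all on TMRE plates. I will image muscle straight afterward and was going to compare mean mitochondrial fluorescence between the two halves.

Your comparison of means suits this experiment. The complication with TMRE after severe hypoxia arises in animals such as wild type, where the dye stains puncta as well as ordinary mitochondria. In muscle, nearly all of these coincide with mitochondrial protein aggregates, and nobody knows whether their fluorescence reports potential. When one group has many, the intensity comparison has to be run with and without them.

You are using only rars-1. In that resistant mutant, puncta are much reduced or absent after hypoxia, and they are few in normoxic animals. Neither half should have an appreciable puncta signal to separate out.

Stain and mount both halves alike, and keep the acquisition settings fixed. Code the files, and make a quick puncta count as you go through them to document that they are rare. Outline the muscle mitochondria by one rule, subtract background, and calculate a mean for each worm. Then compare hypoxic with bench animals, treating the worm as the unit of measurement. Go ahead with that ordinary analysis, without a puncta correction.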